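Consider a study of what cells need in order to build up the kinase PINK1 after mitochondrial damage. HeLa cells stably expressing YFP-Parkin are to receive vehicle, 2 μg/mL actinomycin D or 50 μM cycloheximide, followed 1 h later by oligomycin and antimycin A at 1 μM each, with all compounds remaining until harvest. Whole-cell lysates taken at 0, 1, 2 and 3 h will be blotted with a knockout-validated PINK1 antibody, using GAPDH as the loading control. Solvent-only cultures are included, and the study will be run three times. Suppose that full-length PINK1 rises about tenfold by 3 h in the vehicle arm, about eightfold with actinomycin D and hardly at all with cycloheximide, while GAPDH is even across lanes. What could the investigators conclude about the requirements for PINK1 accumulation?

In healthy mitochondria, newly made PINK1 is imported using the inner membrane potential, cleaved by PARL and destroyed by the proteasome, so cells hold very little of it. Antimycin A blocks complex III, and oligomycin stops ATP synthase from running backwards to maintain the potential. Import then fails, and full-length PINK1 collects on the outer membrane. Because there is almost no reserve to rescue, the rise depends on a continuing supply of new protein. Cycloheximide cuts that supply within minutes by stopping cytosolic ribosomes, whereas actinomycin D stops transcription but leaves existing mRNA available for translation.

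Could cycloheximide instead keep PINK1 low by restoring the membrane potential and removing the trigger? To do so, it would have to reopen or bypass one of the two blocked routes for pumping protons. Neither it nor actinomycin D has such an action, and both mitochondrial inhibitors remain at effective concentrations until harvest. Halting translation saves some ATP, but that cannot rebuild a normal potential while ATP synthase is inhibited. The direct block of synthesis explains the result.

**The investigators can conclude that PINK1 accumulation over these 3 h requires ongoing protein synthesis but is largely independent of new transcription.** The nearly flat signal with cycloheximide shows that stabilizing the protein already present is insufficient. The eightfold rise with actinomycin D, roughly 80% of the vehicle response, shows that mRNA made before treatment supports most of the accumulation. The knockout-validated antibody and even GAPDH support reading these as real differences in PINK1 abundance.

The gap between eightfold and tenfold could reflect a modest contribution from new transcription if it is consistent across the three experiments, although a difference of that size is also within ordinary blot variation. The main source of the accumulating kinase is continued translation of PINK1 mRNA that the cells already had.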